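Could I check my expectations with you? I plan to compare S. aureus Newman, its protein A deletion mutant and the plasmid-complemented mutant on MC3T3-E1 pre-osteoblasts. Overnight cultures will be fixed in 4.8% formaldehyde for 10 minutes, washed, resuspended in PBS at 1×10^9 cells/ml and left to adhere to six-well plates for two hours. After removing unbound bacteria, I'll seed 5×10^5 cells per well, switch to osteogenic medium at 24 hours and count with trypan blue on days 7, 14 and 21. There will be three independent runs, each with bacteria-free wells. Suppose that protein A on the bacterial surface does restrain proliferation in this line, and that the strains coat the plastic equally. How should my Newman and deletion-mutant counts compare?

The obvious reading is that Newman wells should contain fewer cells than deletion-mutant wells. The strains coat equally, so the osteoblasts meet the same amount of bacterial material, with protein A as the relevant difference.

What could undo that is the fixation. Formaldehyde modifies lysines and cross-links proteins, and if it inactivated or removed protein A, Newman would behave like the mutant. It would have to knock out most of the activity to do that, though. Protein A is covalently anchored to the peptidoglycan, so fixing and washing won't strip it off. It is also abundant, with several small, robust binding domains per molecule. Formalin-fixed S. aureus is a classic immunoprecipitation reagent precisely because its protein A still binds IgG after treatment longer than yours. IgG binding isn't identical to engaging an osteoblast receptor, but it tells us that those domains remain folded and accessible. Ten minutes might cost some activity, but should leave plenty.

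Fixation also stops the bacteria from overgrowing the cultures or producing fresh toxins, which is what makes a three-week comparison possible. All three strains get the same treatment, and the washes remove free formaldehyde.

So the straightforward expectation holds. Newman should give lower viable counts than the deletion mutant, probably by day 7, with the deficit likely to persist at days 14 and 21, although I wouldn't expect it to keep widening as the wells fill. The mutant should sit closer to the bacteria-free wells, and complementation should bring the counts back down towards Newman.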